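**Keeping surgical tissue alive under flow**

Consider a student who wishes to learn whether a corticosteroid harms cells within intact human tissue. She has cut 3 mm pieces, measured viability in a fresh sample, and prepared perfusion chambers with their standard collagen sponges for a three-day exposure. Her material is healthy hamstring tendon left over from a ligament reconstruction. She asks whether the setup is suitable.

The choice of mount depends on how firmly a tissue holds its cells. Tonsil and lymph node lose lymphocytes and viability when perfused between sponges, and are better enclosed in 0.5% agarose. Tendon cells, by contrast, are attached among dense collagen bundles and will not be rinsed away. The student should proceed as planned. She sandwiches matched pieces between sponges, perfuses them with drug or vehicle, and divides treated viability by vehicle viability on day three. Her fresh sample shows how much decline the culture itself caused.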